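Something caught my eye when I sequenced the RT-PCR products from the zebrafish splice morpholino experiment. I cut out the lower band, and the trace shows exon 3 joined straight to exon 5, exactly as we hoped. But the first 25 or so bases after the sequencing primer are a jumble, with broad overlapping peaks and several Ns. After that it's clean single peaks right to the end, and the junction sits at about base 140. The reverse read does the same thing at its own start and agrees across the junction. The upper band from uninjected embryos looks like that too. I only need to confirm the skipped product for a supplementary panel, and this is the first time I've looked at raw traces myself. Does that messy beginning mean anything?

No, that's normal for Sanger sequencing. The first 20 to 40 bases are nearly always messy because the shortest fragments don't separate well in the capillary. That's why you see it at the start of both reads and in the uninjected band too. A mixture of splice products would typically give double peaks from the junction onwards, whereas yours stays clean and agrees in both directions. You've confirmed the exon 3 to exon 5 product, and there's no need to resequence.

For the panel, trim off the messy start and show about 15 to 20 bases either side of the junction, with the base calls above the peaks and a line marking the boundary. SnapGene Viewer or Chromas will display this nicely. Put it beside the gel, note in the legend that both strands were sequenced, and keep the original .ab1 files. It's also worth stating whether losing exon 4 shifts the reading frame, which it will if the exon is fully coding and its length isn't a multiple of three.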